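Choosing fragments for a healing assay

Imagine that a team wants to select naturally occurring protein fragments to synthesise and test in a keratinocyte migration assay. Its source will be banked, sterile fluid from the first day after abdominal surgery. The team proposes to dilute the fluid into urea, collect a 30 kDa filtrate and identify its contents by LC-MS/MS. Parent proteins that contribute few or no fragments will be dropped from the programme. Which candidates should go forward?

A shortlist can contain only what the extraction delivers. Acute wound fluid filtered in urea alone yields fewer identified peptides, from fewer proteins, than fluid that also receives 0.05% RapiGest. The proposed preparation could thus eliminate useful candidates before any are tested.

Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to 100 µL of fluid, with RapiGest at 0.05% of the final mixture. After 30 minutes at room temperature, centrifuge through rinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g. Follow with 100 µL of extraction buffer and combine the filtrates. Acidify, desalt and analyse them undigested, expecting a few thousand peptides. Use replicate preparations before treating any fragment as missing.

Some of the additional fragments might form during handling. To examine this, compare gel lanes from urea alone, RapiGest extraction and RapiGest extraction after broad protease inhibition, beside an inhibitor blank. Enrichment that survives inhibition favours improved recovery.

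Select candidates from the replicated RapiGest lists, and drop no parent protein on urea-only evidence.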